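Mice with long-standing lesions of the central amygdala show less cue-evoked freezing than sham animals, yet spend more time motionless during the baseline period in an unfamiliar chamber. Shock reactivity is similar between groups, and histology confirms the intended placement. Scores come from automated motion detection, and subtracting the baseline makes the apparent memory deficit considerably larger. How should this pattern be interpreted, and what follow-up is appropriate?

Reduced cued freezing is consistent with central amygdala damage, but the enlarged deficit after subtraction should not be taken as memory loss. The groups differ at baseline, so subtraction builds that difference into the result. Similar shock reactivity argues against a sensory explanation for weaker conditioning, but does not separate learning from expression.

The baseline immobility needs its own explanation, because motion detection scores any stillness as freezing. Check first for seizure-related arrest or postictal stillness. The central amygdala is mostly GABAergic, so even well-placed chronic lesions can cause epilepsy, and unfamiliar surroundings seem to provoke attacks, though the risk with partial lesions or in females is uncertain. Low activity or reduced exploration is also possible. Generalized fear is plausible if the baseline followed conditioning, though it fits poorly with weaker cued freezing.

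Start by having a blinded observer score the existing videos, including transfers and the seconds before each bout. Tense crouching suggests freezing, relaxed posture suggests rest, and chewing, head nodding or forelimb clonus suggests seizures. Check the detection threshold against those scores. Immobility already present before the first shock cannot be conditioned generalization.

Follow with open field and home cage recording, and video EEG in both groups through transfer and testing, since video alone misses subtle seizures. If they occur, involve your vet and analyze with and without ictal and postictal periods, though chronic epilepsy could itself affect memory. Report raw baseline and cue values for each animal, and test the group by period interaction, recognizing that it shares the baseline confound. If ambiguity persists, use an independent measure such as conditioned heart rate, or acute inhibition in a new cohort.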